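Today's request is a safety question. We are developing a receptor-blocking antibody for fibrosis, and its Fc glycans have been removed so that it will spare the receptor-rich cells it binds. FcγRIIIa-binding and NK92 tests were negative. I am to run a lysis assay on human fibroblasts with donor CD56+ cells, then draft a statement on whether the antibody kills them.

Those negatives don't settle it, because donor cells are far more sensitive. A deglycosylated antibody can be roughly 200-fold weaker yet reach about 40% of its parent's lysis by 1 µg/ml. Ours may differ, so I will titrate it beside the glycosylated parent in each donor, from 0.0001 to at least 1,000 ng/ml. From both curves I will subtract the lysis caused by effectors without antibody. A single low dose could miss the rise entirely. My statement will claim no killing only at tested concentrations that match this baseline.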